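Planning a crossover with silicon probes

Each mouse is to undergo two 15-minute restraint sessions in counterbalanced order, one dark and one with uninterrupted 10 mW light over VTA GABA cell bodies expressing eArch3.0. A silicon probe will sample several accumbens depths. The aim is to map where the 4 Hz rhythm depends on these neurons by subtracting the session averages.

Problem: eArch3.0's effect on this rhythm weakens over one minute, so a 15-minute average dilutes the initial response at the probe. Using each mouse as its own control does not prevent this.

Remedy: Build the experiment around eNpHR3.0, which remains effective for 30 minutes in these conditions. Include equally illuminated fluorophore-only animals.

Check: Persistence varies among labs. In a few mice, record light-responsive VTA units alongside the probe. Compare firing at the start of light, at its end and afterward with light-off firing under restraint.

If firing returns during illumination or rebounds afterward, trial a shorter exposure or validate a replacement inhibitor before mapping.

If the rhythm returns while the units remain suppressed, treat it as recovery of the oscillation despite inhibition, and make separate early and late maps.

If firing and the rhythm both stay reduced for all 15 minutes, proceed with the crossover and subtract the averages.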